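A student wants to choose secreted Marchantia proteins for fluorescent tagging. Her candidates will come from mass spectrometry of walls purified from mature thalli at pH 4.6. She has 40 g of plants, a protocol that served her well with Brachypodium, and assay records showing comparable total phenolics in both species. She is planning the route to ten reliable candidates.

1. Would the usual first choice, her existing protocol with dithiothreitol, suffice?

No. Marchantia browns heavily despite comparable phenolics, and the oxidation products can obscure candidate proteins. Acidity probably weakens dithiothreitol.

2. What should she change, and when?

She should combine 10 mM acid-active tris(2-carboxyethyl)phosphine (TCEP) with 20 mM dithiothreitol and polyvinylpolypyrrolidone, returning the buffer to pH 4.6 before any cells rupture. Once formed, the dark material persists through gel filtration.

3. Does this guarantee more candidates?

No such increase has been measured. She should verify faint browning and repeatable gel patterns before submitting samples.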